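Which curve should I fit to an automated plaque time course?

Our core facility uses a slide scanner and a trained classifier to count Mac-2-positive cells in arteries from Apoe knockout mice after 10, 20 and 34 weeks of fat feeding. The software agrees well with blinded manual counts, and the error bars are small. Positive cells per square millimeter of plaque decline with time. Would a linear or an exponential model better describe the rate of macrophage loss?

Best answer: Hold off on both, because you have not yet shown that macrophages are being lost. Mac-2 is galectin-3, and the proportion of macrophages that stain for it drops as plaques mature. In advanced lesions it can miss most of them. Your curve could slope downward even if macrophage density were constant or increasing. Agreement with manual counts only shows that people and software see the same stained cells.

Cut three to five more sections per mouse and label CD68, galectin-3 and nuclei together. Have the classifier score the entire plaque, then plot two things against time. CD68-positive cell density is the curve to fit for macrophage content. The fraction f, meaning double-positive cells over all CD68-positive cells, shows how their phenotype changes.

As a cross-check, the late-to-early CD68 ratio should be near the late-to-early Mac-2 ratio multiplied by f(early)/f(late). Don't rescue the old counts with f from the literature. Those estimates rest on small groups and may shift with antibody, threshold and artery, so measure your own.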